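Dear student,

Watching fluorescent cargo drain from the Golgi is meant to reveal which sorting factors export requires. Yet disabling one may barely slow the draining, because cargo also leaves in tubules drawn along microtubules, and the factor looks dispensable.

Similarly, deleting the first gene for a bacterial antibiotic can leave the bacterium's protection of roots intact, probably because its remaining enzymes use a precursor from the surroundings. Whenever a bypass delivers the result, we undervalue the blocked path. That brings me to your proposal.

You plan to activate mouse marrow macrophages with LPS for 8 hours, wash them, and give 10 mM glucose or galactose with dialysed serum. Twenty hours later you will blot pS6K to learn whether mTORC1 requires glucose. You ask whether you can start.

Your blocked path is glycolysis, and mitochondria could serve as your tubules or borrowed precursor. In activated dendritic cells, galactose permits enough respiration to keep AMPK off and mTORC1 active. I only suspect this in macrophages, but it would make you dismiss a real glucose requirement.

Before starting, please add arms at 2 and 0 mM glucose without any substitute, since galactose cannot be assumed to mimic shortage. Include 20 nM rapamycin, check viability, and blot pACC for AMPK activity. Measure oxygen consumption before and after oligomycin, too. If I am right, galactose should increase ATP-linked respiration, while only plain glucose reduction should raise pACC and lower pS6K.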